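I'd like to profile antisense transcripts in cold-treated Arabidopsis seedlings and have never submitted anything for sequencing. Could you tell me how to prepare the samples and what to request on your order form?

Request strand-specific total RNA-seq with plant rRNA depletion. Strand information identifies antisense transcripts, and depletion retains those lacking poly(A) tails.

1. Grow seedlings for 10 to 14 days, with at least three biological replicates per condition, each pooling about 20 seedlings from a separate plate.

2. Transfer to 4°C, using 3 hours for early responses or 24 hours for acclimation. Match the lighting and harvest controls at the same time of day, since many cold genes are circadian.

3. Freeze up to 100 mg in liquid nitrogen, harvesting treated plants in the cold room so they don't rewarm.

4. Extract with a plant RNA kit and treat with DNase, because genomic DNA mimics antisense signal. Confirm induction by qPCR of CBF3 early or COR15A later.

5. Send about 1 µg at 50 ng/µl or more on dry ice, with A260/280 near 2, and keep a backup aliquot.

6. On the form, write "Arabidopsis thaliana, stranded total RNA, plant rRNA depletion including chloroplast and mitochondrial, paired-end 150, 40 million pairs per sample, all prepared in one batch."

Ask for an integrity check too, bearing in mind that chloroplast rRNA lowers RIN scores even in good samples. If you order analysis, request strand-separated coverage tracks and transcript assembly along with the FASTQ files, as many antisense RNAs are unannotated.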